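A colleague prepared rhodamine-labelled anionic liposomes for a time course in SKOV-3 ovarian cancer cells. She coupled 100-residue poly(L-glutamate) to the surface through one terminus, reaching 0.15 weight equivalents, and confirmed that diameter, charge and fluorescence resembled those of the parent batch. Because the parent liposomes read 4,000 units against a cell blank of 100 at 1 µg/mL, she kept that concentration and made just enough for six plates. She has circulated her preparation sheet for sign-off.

The batch is likely to be about ten times too small if she needs the original signal. Her quality checks are useful, but none measures contact with cells. The parent liposomes bind on their own, and a dense layer of end-coupled poly(L-glutamate) can suppress that binding, probably by acting as a hydrated brush. Her loading is in the range where this is expected. She should not raise it, as that would produce discs or micelles.

The sheet needs a signal forecast. Take the blank and add the parent's net signal multiplied by r, the association relative to bare liposomes. A starting r of 0.1 gives 100 + 0.1 × 3,900, or 490 units. Compensating takes about 1/r times the concentration, so she should provisionally allow for 10 µg/mL across all six plates, plus one preliminary plate.

That plate should hold cell blanks, parent liposomes at 1 µg/mL and coupled liposomes at 1, 3, 10 and 20 µg/mL. She should subtract the blank, correct for any brightness difference and divide each value by its dose. The coupled value over the parent value, within the linear range, is her measured r. She can then interpolate to her target reading and confirm that the cells remain viable and the washes leave little background. This check matters because the estimate comes from only one ovarian line, and dose compensation is an extrapolation.

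Should the signal plateau short of the target, she can return to the parent particles or change the attachment. Poly(L-glutamate) adsorbed onto a poly(L-arginine) underlayer can associate about tenfold better than bare liposomes, although direct adsorption onto cationic liposomes offers no gain.

She need not reject grafting in general, since lipid-linked hyaluronan can boost uptake in CD44-rich liver cancer cells. Each polymer and format needs its own bare control.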